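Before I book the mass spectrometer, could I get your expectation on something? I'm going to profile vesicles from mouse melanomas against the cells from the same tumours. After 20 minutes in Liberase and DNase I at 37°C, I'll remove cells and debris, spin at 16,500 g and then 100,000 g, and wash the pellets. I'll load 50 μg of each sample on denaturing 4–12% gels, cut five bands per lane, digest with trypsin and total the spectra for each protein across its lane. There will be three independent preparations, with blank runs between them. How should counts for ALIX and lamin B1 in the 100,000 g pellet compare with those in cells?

You're summing spectra across the whole lane, so an intact protein and its fragments all land in the same total. After a Liberase digestion, I do wonder whether some of what you count will be clipped. Would that move these two proteins, though? ALIX sits inside vesicles, where the membrane shields it from added protease, and a protein cut into a few pieces still yields most of its tryptic peptides. It would take extensive, selective destruction to reverse the comparison. Fragmentation would matter for a claim about full-length cargo, but you're only asking about relative abundance.

So I'd expect ALIX counts to be clearly higher in the 100,000 g pellet than in cells, perhaps severalfold as a rough guess, because it is recruited during vesicle budding and you're loading equal protein. Lamin B1 should go the other way. It belongs to the nuclear lamina, which mostly leaves with the cells and debris, so it should be readily detected in cells and give few or no spectra in the pellet. I'd expect both directions to hold across all three preparations.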